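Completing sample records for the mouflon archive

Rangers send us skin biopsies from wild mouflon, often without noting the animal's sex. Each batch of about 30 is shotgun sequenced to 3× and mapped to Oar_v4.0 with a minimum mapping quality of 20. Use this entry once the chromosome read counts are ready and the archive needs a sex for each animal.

On this reference, X-to-autosome coverage centres near 0.74 in females and 0.42 in males, so the human 0.80 cutoff misses typical females.

1. Average the 26 X-to-autosome ratios, using reads per base because chromosome lengths differ.
2. Plot the batch and confirm two clusters, because your cutoffs belong in their gap.
3. Begin with XX for a lower 95% confidence bound above 0.65 and XY for an upper bound below 0.50. Leave others unassigned to avoid forcing calls.
4. Include mouflon of known sex, because these limits have not been independently validated.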